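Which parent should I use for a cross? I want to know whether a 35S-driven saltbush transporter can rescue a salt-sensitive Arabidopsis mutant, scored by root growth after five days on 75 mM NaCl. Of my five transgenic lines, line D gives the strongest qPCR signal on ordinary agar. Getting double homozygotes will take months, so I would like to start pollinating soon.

Transcript levels measured on ordinary agar need not hold on salt, even with 35S. If line D loses its transcript there, a working transporter could appear unable to rescue. How commonly this happens is unknown, so check before crossing.

Grow all five lines and wild type for five days with and without 75 mM NaCl, taking three independent root pools per treatment. Normalize transgene expression to references that salt leaves unchanged, and cross the line expressing most on salt. Repeat both measurements in the double homozygotes before trusting a failed rescue.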